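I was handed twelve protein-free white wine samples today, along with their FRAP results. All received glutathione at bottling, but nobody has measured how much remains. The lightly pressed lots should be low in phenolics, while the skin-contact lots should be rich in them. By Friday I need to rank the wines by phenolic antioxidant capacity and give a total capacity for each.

The obvious move is to run glutathione alone and subtract it. That would remove almost nothing, because its main effect appears only alongside phenols. Two thiols per phenol can about double a FRAP reading, and certain pairs come close to fivefold. My lightly pressed lots face the largest relative bias, which could upset the ranking. I cannot trust a recycling correction either, since the mechanism is unproven and one or two electrons per thiol tends to fall short.

Those factors rest on a few pure compounds read at six minutes and room temperature, so I need to check wine myself. I will run wine, glutathione and their mixtures at several ratios, holding final concentrations equal alone and mixed, and compute 100 × (mixture − sum)/sum. I will do the same with gallic acid.

For the ranking, I will tie up the thiol with mercury(II) acetate before adding reagent. FRAP needs about 2.5 moles per mole of thiol, whereas CUPRAC would need 5. With the residual glutathione unknown, I must try a range of doses and take the plateau where the liquid stays clear. Under one equivalent leaves active thiol in FRAP, and over 2.5 clouds the solution, so either mistake reads high. Mercury is highly toxic, so I will arrange hazardous-waste collection first.

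I need two controls before believing the results. The blank must be unaffected by mercury, and masked gallic acid plus glutathione must land within about 10% of gallic acid alone.

For totals, I will use unmasked CUPRAC, where the contributions should add. Each tube gets 1 mL of 10 mM copper(II) chloride, 1 mL of 7.5 mM ethanolic neocuproine, 1 mL of 1 M ammonium acetate and 2 mL of diluted wine. I will read at 450 nm after 30 minutes. With no protein present, I do not need the pH 7 urea buffer.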